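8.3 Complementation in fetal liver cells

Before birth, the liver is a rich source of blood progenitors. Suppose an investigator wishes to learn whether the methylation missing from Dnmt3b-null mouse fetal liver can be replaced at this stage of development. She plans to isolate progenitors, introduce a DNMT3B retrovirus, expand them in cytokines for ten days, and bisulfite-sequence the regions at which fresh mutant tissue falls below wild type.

Ten days of culture separate her treated cells from the fresh tissue. In Dnmt3b-null mouse marrow, two weeks of culture with empty vector leaves hypomethylated regions more methylated than in fresh mutant marrow, which can mimic partial rescue. For fetal liver at ten days, that baseline has to be measured. She should transduce a parallel portion with empty vector, grow both portions identically, sort transduced cells on the same day and score identical regions. The gain she reports for DNMT3B should be its day-10 methylation minus that of the empty-vector culture.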